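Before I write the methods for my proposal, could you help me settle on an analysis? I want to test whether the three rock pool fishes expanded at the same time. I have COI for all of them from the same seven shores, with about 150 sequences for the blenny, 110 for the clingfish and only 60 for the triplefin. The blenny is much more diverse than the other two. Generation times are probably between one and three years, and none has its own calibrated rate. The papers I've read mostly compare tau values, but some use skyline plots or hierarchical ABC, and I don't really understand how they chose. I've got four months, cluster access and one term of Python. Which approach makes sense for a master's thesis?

I'd make Bayesian skyline plots in BEAST the main analysis, with tau as a cross-check, and frame the question as whether the expansion times are compatible with a shared event. With one locus and no calibrated rates, you could detect large differences in timing but couldn't establish synchrony.

The methods do different jobs. Tau is quick and comparable with older papers, but assumes one sudden expansion and is imprecise. Skylines use more of the information and show when growth happened, with uncertainty. Hierarchical ABC tests synchrony directly, but has little power with three species and one gene, and could swallow your four months. I'd choose it if you had more species or many loci, plus someone experienced to help.

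Spend the first month on haplotype networks, AMOVA, Fu's Fs and mismatch distributions with 1,000 bootstraps, using the same COI region throughout. Pool shores for dating only where structure is weak, since it can mimic size change. Look especially at the blenny, whose diversity could reflect an older or larger population, or cryptic lineages that need separate analysis. Inspect the mismatch plots by shore and pooled. If two nonzero peaks recur, the fit can pass while tau follows only the dominant one, so you could be comparing different events between species. Report both peaks without averaging. They might reflect successive expansions or old lineages meeting, and telling which would take haplotype mapping, simulations and ideally nuclear markers.

Then run each species with all its sequences, including identical ones. Start with HKY, a strict clock, five to ten skyline groups and two chains of 50 million steps, aiming for effective sample sizes above 200. Sixty triplefins is adequate, though few variable sites may leave the skyline uninformative, in which case fall back on a simple growth model and tau. Define growth onset beforehand, and subsample the others to 60 as a check.

Rates will be your biggest uncertainty. Compare timings first under a shared rate, then across a published range for fish COI, noting whether each is per lineage or pairwise. Per-year rates need no generation time for dating, although generation time may make those rates differ between species. Report how different the rates would have to be for the dates to coincide. That gives you a defensible result either way, and leaves the last month for writing.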